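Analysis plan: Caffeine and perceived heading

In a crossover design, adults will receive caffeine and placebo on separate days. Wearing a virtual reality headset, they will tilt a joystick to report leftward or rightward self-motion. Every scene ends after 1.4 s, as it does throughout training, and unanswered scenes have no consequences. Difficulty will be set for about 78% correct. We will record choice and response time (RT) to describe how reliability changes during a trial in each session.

We predict that accuracy in both sessions will peak early and decline to approximately chance at 1.4 s, with very few omissions. A familiar limit can progressively reduce the evidence people require without any penalty, so treating it as mere truncation risks overstating late accuracy.

For each participant and session, we will record omissions and fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), with b1 ≥ 0 and a selected by least-squares grid search. The primary outcome will be fitted accuracy at 1.4 s, with its group confidence interval.

We will infer urgency only if a steep decline and near-chance endpoint accompany rare omissions. Models with fixed bounds and with a shared rising urgency signal, free in offset and shape, will both include drift variability. They will be assessed on omissions, late accuracy and BIC.

Because published findings conflict, we will inspect RT tails for smoothness and test whether our regression falsely reaches chance on fixed-bound simulations. The prediction will not be applied to sessions with frequent misses.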